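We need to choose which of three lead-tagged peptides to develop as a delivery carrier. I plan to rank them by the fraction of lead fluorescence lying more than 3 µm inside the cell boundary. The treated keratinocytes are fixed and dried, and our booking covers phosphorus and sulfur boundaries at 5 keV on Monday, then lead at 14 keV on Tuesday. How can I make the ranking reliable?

Swap the days. Scanning at 5 keV can make cells contract despite fixation and drying, carrying surface lead inside Monday's boundaries and potentially promoting a peptide that never entered. Fiducial alignment would leave that error intact.

Photograph the cells, measure lead for all three peptides, and only then collect boundaries at the minimum useful dwell. Before scoring, compare each boundary with zinc from the lead scan, substituting the zinc or photographed edge if they differ by more than about a beam width. Findings vary among facilities, so check for contraction with closing photographs.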